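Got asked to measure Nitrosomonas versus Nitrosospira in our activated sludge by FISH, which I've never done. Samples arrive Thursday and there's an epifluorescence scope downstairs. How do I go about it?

Use published 16S rRNA probes and measure each group as a fraction of total bacterial area, because these organisms form clusters too dense to count. Order labelled probes today, but Thursday's only essential job is fixation.

Mix one volume of fresh sludge with three of 4% paraformaldehyde in PBS for two to three hours at 4°C. Wash twice in PBS, resuspend in equal parts PBS and ethanol, and store at minus 20°C, where it keeps for months.

I'd start with Nsm156 for Nitrosomonas (5% formamide) and Nsv443 for Nitrosospira (30%), both in Cy3 on separate slides, each with fluorescein-labelled EUB338 mix for total bacteria. Run the broader Nso1225 (35%) on every sample as a check on the combined total, since a specific probe can pass its controls and still miss cells. Confirm conditions and coverage in probeBase, and check that the scope has suitable filters and a camera.

Dry 5 to 10 µl of sludge onto coated well slides, then dehydrate in 50, 80 and 96% ethanol for three minutes each. Add 10 µl of buffer containing 0.9 M NaCl, 20 mM Tris, 0.01% SDS, the appropriate formamide and 5 ng/µl of each probe, handling formamide in a hood. Hybridize for two to three hours at 46°C in a dark, humid tube. Wash for 15 minutes at 48°C in buffer with salt matched to the formamide, dip in ice-cold water, dry and mount in antifade.

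Photograph 20 to 30 random fields at fixed exposures, choosing them in the EUB channel to avoid bias, and measure area fractions in daime or Fiji. Include NON338 and no-probe controls for background, plus a known nitrifying sludge. Gently break up thick flocs first, since they blur badly under epifluorescence.

Nitrosomonas usually dominates, so finding little Nitrosospira is plausible. If Nso1225 detects more than both together, beyond the variation between replicate wells, report each as a fraction of Nso1225 and the remainder as unassigned. Dividing by their sum would favour whichever is better detected. To close the gap, try probes for missed lineages, particularly Nitrosomonas oligotropha. Below roughly 1% abundance, amoA qPCR or sequencing gives a more dependable comparison.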